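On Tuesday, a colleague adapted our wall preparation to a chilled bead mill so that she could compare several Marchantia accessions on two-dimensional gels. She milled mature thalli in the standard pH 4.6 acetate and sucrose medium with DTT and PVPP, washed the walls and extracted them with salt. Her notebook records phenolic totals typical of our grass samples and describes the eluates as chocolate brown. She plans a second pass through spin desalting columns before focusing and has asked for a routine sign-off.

I recommend repeating the extraction. The eluates point to phenolic oxidation, which can begin as soon as beads rupture the cells, just as it does in a blender. The products can modify proteins, so shifted or absent spots could be mistaken for differences between accessions. Another spin column is simply more gel filtration and will not take out the pigment.

Her precautions were reasonable, but Marchantia browns at phenolic levels that grasses tolerate, and DTT offers too little protection in this medium. The missing ingredient is the acid-compatible reductant tris(2-carboxyethyl)phosphine (TCEP).

Every milling vessel should already contain medium with freshly added 10 mM TCEP, 20 mM DTT, protease inhibitors and roughly 1% PVPP when the intact thalli go in. She should return the medium to pH 4.6 before dispensing it, because TCEP hydrochloride is strongly acidic. The later steps can stand.

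The benefit for spot counts is unmeasured, so she should begin with duplicate preparations of her oldest accession. Pale brown eluates, matching SDS-PAGE bands and enough protein for focusing would justify running the full set.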